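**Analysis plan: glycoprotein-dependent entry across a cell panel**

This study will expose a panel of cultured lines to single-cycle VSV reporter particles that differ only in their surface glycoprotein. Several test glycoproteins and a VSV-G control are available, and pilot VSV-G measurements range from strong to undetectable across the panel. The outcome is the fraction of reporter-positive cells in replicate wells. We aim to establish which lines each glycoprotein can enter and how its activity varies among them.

**Coverage.** Every line will receive every envelope, irrespective of the pilot, at equal cell numbers. Stocks will be validated on a fixed susceptible reference line. Should the final test set be small, we will add another broadly active control with different receptor usage.

**Detection.** Thresholds will be specific to each line and based on replicate wells receiving matched doses of envelope-free particles. Negative conditions will be reassessed at 72 hours. Saturated conditions will be repeated at successive tenfold dilutions.

**Eligibility.** A line will qualify when at least one envelope, whether test or control, reproducibly exceeds threshold. Such a signal demonstrates that the common core functions in those cells. Requiring VSV-G positivity would exclude lines that restrict only VSV-G-mediated entry and are readily infected by another route. Qualification through a single envelope will prompt confirmation by blocking antibody or receptor knockdown.

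**Negative results.** In qualifying lines, negatives will be interpreted as probable entry blocks, including those for VSV-G. Lines without any positive will be reported as unresolved. Failure of many unrelated envelopes favours a post-entry restriction, but we will assign none without an independent entry assay.

**Scoring.** Each unsaturated positive fraction p will be transformed to m = −ln(1 − p). Activity will be T = (m − m_background)/v, where v denotes stock volume. The endpoint will be log10(T_line/T_reference), with both terms measured from the same stock. Undetected entry will appear as an upper bound derived from the threshold. VSV-G will be scored identically and will not serve as a denominator, because any deficit in its entry would inflate all other scores by the same factor.

**Limitations.** The endpoint is a proposed convention. Support for the eligibility rule is limited, involves inferred blocks and comes from replicating VSV with rhabdovirus glycoproteins. Our specificity checks will help assess it for single-cycle particles. Entry will not be taken as evidence that a glycoprotein's parent virus replicates in a line.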